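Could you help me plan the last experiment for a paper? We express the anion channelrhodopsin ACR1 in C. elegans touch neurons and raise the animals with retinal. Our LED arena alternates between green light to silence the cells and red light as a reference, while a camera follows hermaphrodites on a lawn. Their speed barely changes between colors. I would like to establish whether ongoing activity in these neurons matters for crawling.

Turning up the green light is tempting, but it cannot reveal a contribution that is already missing. Unactivated miniSOG can slow crawling when expressed in these cells. That evidence is mixed and may not extend to ACR1, so test your strain.

Under red light, track carriers beside background-matched nonexpressing worms, all retinal-fed hermaphrodites left undisturbed on food. Include mec-4 mutants to verify that slowing is visible. If carriers already trail nonexpressers, equal speeds across colors cannot rule the neurons out. Repeat with an independent or lower-expression line before drawing a conclusion.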